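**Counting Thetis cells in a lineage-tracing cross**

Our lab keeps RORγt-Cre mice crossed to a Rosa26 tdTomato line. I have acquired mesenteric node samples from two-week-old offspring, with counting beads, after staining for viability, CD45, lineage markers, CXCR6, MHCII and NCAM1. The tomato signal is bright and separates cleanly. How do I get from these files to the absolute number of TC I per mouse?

**Accepted answer**

Define the population by its surface markers and leave tomato out of the hierarchy. RORγt is so low in TC I that a direct reporter overlooks close to half of them in samples like yours. A permanent Cre label sounds as though it should catch the remainder, but most of those cells stay unlabelled. Bright tomato tells you only about cells in which recombination happened.

Starting with viable CD45+ singlets, remove the lineage-positive events (TCRβ, TCRγδ, CD19, B220, NK1.1, CD88, Ly6C and high Siglec-F). Drop CXCR6+ cells to get rid of lymphoid tissue inducers. Of what remains, all MHCII-high NCAM1+ cells count as TC I, red or otherwise. A control stained with everything except NCAM1 shows where positivity begins.

Multiply that event count by the ratio of beads added to beads acquired, then divide by the fraction of the suspension you stained. Give the tomato-labelled percentage as a separate result.

Support for this gate is still narrow, so verify the unlabelled cells in your cross. AIRE staining is supportive, and sorting them for sequencing is more convincing.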